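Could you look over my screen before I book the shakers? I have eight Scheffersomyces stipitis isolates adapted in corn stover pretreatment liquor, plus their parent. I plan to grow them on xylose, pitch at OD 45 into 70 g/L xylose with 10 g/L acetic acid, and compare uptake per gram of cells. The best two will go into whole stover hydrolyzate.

Uptake in a dense pitch reflects the sugar the cells grew on. Xylose-grown cells arrive induced, skipping the glucose-to-xylose switch that your hydrolyzate demands and adaptation may have improved. Grow every strain, parent included, on each sugar separately. Harvest while sugar remains, wash, and run your assay on both sets, timing uptake from pitching so that lag counts. Rank each set against its own parent culture. Evidence that the order can flip is thin, but this checks it directly. If it flips, advance the two glucose-grown leaders.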